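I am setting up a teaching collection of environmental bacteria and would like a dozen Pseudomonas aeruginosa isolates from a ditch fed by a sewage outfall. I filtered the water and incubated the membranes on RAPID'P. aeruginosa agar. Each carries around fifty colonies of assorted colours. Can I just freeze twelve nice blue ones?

Colonies that grow on a membrane cannot always grow on the agar underneath, and those that cannot are nearly all other species. Before freezing anything, streak your picks directly onto the same medium, incubate at 41.5 °C for 21 ± 3 hours, and keep blue, green or brown regrowth. Include brown-tinged colonies from the start, because in effluent most P. aeruginosa look that way, while plain blue or green ones are usually something else. About a quarter of effluent picks fail. Your ditch may differ, so try a small batch and identify the survivors by MALDI-TOF.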